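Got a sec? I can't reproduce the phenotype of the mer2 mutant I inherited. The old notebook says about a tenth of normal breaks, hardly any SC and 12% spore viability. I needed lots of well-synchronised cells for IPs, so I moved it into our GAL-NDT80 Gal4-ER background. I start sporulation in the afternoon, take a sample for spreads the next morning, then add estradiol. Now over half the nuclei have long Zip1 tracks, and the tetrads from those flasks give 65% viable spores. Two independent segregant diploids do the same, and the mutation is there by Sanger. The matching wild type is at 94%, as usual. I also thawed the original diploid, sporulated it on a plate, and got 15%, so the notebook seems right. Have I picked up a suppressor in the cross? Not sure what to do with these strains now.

A suppressor is unlikely with two segregants agreeing. Your overnight wait is probably rescuing the mutant: until you add estradiol, cells are held in prophase and may keep accumulating breaks, improving synapsis and viability. Wild type already has enough, so looks unchanged. Long arrest can rescue weak spo11 alleles, but check that it explains your mer2:

1. Split one culture, adding estradiol (1 µM) at about 5 to 6 hours for SK1, or the next morning. Spread and dissect both, alongside wild type. Lower viability with early release confirms it.
2. Sporulate the original diploid in the same liquid medium to exclude a plate versus liquid effect.
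3. If only the new strains stay high regardless of timing, backcross and test mer2 segregants with normal NDT80 for a modifier.

Keep the strains, but measure synapsis in the original diploid, scoring Red1-positive nuclei at peak prophase. For IPs, harvest at about 3 to 5 hours, when Mer2 acts, since overnight samples may understate the defect.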